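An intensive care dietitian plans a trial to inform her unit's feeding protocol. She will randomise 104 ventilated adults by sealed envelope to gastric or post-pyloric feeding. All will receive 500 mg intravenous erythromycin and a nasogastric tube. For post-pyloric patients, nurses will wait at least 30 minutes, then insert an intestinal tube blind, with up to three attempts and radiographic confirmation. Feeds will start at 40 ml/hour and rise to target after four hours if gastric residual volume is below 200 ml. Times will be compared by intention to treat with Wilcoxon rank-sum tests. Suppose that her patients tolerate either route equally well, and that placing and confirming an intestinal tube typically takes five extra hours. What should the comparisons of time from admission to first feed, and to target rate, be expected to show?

Both comparisons should favour gastric feeding. Post-pyloric patients should receive their first feed roughly five hours later and reach target rate roughly five hours later too.

Randomisation should balance the delays common to both groups, such as stabilisation, enrolment and nasogastric tube placement. Gastric patients can then start feeding, whereas post-pyloric patients must wait for the intestinal tube to be placed and confirmed. Because the clock starts at admission, that wait counts in full.

Once feeding begins, both groups follow the same schedule of 40 ml/hour for four hours before advancing. Post-pyloric feeding could recover the lost time if gastric patients were held back more often by high residual volumes, but with equal tolerance there is no such advantage. For illustration, a gastric patient first fed at hour 6 would reach target at hour 10, while a comparable post-pyloric patient would reach these points at hours 11 and 15. Intention to treat keeps difficult and failed placements in the post-pyloric group, which is appropriate because those delays are part of adopting that policy.

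With about 52 patients per group, the rank-sum tests are likely to detect both differences. As a rough estimate, power is about 80% or better if times within each group have a standard deviation of eight hours or less. Under these assumptions, gastric feeding is the quicker default for her unit.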